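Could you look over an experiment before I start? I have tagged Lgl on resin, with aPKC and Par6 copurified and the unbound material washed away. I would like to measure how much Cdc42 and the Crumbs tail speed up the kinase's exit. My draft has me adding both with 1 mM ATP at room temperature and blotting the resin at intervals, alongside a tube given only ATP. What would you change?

Load the resin with Mg-ADP first, then follow release in the cold with less ATP. The regulators appear to accelerate ADP departure from the stalled kinase, but washed complexes behave as mostly nucleotide-free. Your ATP control would lose most of its kinase within minutes, leaving little stimulation to see.

Use 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2. I suggest 10–15 minutes with no washout, although those details need checking. At 16 °C, take a starting sample, add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, and follow straight away with 100 µM ATP. Collect resin at 2.5, 5, 10 and 15 minutes, washing each portion once before adding loading buffer.

Fit the kinase-to-bait ratio, relative to its starting value, to P + (1 − P)exp(−kt), with P as the plateau. Compare k(1 − P) with the early slope for ATP alone, and include regulators without ATP.

ADP occupancy has only been inferred, so confirm that loading suppresses release by ATP alone and that the regulators restore it.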